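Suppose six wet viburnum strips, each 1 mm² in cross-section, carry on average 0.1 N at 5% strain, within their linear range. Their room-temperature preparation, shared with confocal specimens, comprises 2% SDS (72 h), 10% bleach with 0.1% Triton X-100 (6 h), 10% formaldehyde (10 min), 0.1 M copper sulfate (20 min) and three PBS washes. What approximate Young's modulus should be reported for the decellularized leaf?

The formaldehyde step stands out, because fixation stiffens animal tissues by crosslinking their proteins. To do the same here, it would need a load-bearing protein network. After SDS and bleach, however, little protein remains, and the load is carried mainly by cellulose in the cell walls. Crosslinking cellulose with formaldehyde generally requires acid catalysis and heat, so ten minutes at room temperature should do very little. Copper can bind residual pectin and may add some stiffness, but with cellulose dominating in tension, it is unlikely to upset a rough, one-figure estimate.

The modulus therefore follows directly from the measurements. Stress is 0.1 N divided by 1 mm², or 0.1 MPa. Because 5% strain lies within the linear range, Young's modulus is 0.1 MPa divided by 0.05, which is 2 MPa.

Report approximately 2 MPa for the wet decellularized leaf, giving the standard deviation across the six strips and describing the full preparation in the methods.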